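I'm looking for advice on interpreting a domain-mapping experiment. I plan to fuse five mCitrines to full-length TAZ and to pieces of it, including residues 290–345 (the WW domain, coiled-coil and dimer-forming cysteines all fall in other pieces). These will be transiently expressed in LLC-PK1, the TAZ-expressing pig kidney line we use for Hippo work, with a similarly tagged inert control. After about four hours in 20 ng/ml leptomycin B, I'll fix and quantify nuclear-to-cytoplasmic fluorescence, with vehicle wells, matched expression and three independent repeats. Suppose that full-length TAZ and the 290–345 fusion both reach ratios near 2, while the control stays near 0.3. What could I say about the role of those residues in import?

You could say that residues 290–345 are sufficient to drive nuclear import of a large, otherwise excluded cargo in these cells, which is good evidence that they contain an import signal.

The tag is about 135 kDa, and the control ratio of 0.3 shows that it stays largely outside even with export blocked. A ratio near 2 is roughly sevenfold higher and represents accumulation above the cytoplasmic level, which slow leakage alone would not produce.

One could wonder whether the fragment rides in on the cells' own TAZ. That would require it to bind TAZ efficiently, yet it lacks the coiled-coil, WW domain and dimer-forming cysteines that would be the likely means. The transfected fusion is also likely to outnumber endogenous TAZ considerably, so this is an improbable explanation for accumulation matching the full-length protein.

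The result establishes sufficiency, and the similar endpoints need not mean equal import rates. To say that TAZ also requires these residues, delete or mutate them in the full-length fusion and look for a fall in its ratio.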